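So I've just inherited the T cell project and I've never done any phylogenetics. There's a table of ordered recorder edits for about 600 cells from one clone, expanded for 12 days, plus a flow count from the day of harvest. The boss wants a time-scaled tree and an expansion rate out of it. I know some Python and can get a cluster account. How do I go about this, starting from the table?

I'd use BEAST 2 with the SciPhy package, which was built for ordered edits like those from DNA Typewriter and estimates the dated tree and growth rate together. Get the cluster account, and run SciPhy's example before trying your own data.

Start in Python by making one row per cell, with each recorder's edits in order. Keep unedited sites distinct from missing reads, and remove likely doublets and poorly covered cells. Check how your SciPhy version handles missing data, since you may need a subset of recorders recovered in every retained cell. Then build a quick UPGMA tree, using distances based on shared edits up to the first mismatch. If most recorders are full or many cells are identical, late divisions will be poorly resolved.

Next, adapt the example XML, which is BEAST's settings file. Use a strict clock and a birth-death model with sampling at harvest. Fix the origin at 12 days, assuming the culture and recording both began with one cell on day zero. The origin is earlier than the root, which is the first sampled split. Estimate the sampling proportion, since fixing it can bias growth, possibly through uneven cell recovery. Compare with a run fixing it at the number of cells in the tree divided by the total live cells in the clone, scaling up the flow count if it came from an aliquot. A broad division rate prior covering roughly 0.5 to 3 per day is reasonable.

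Debug on 100 random cells, adjusting the sampling proportion, then run three full chains with different seeds, allowing days to weeks. In Tracer, discard the first 10% and look for agreement between chains and effective sample sizes above 200. Combine them with LogCombiner and summarise the tree with TreeAnnotator. If they won't converge, use several random subsets of 200 cells. Failing that, and if editing was steady, rescale the UPGMA tree to 12 days and fit growth with those dates fixed, though the interval omits tree uncertainty. Avoid re-dating a fixed UPGMA topology with SciPhy, which can inflate growth, perhaps because misplaced cells force divisions early.

Report birth minus death as the expansion rate, r, with its 95% interval. Check exp(12r) against your total count, and ln(2)/r against plausible doubling times. You can give your boss a first estimate today: ln(total cells)/12. For 100,000 cells, that's 0.96 per day, or a doubling every 17 hours.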